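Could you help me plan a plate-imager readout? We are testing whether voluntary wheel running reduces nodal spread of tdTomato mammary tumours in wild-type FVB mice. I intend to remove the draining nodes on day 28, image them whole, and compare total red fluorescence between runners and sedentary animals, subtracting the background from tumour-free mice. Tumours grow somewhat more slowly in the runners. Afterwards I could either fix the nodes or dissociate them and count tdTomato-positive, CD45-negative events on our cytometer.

A draining node can contain plenty of tdTomato without containing any tumour cells. In immunocompetent mice, follicular dendritic cells (FDCs) retain the protein, apparently as immune complexes, and sinus macrophages ingest tumour material. Your imager adds all of this together. If both groups carry similar deposits, a real benefit of running will look smaller. Tumour-free mice have no reporter to deposit, and FDCs are CD45-negative, so neither your subtraction nor your gate solves this. Keep the nodes for sections.

1. Replace day 28 with a common primary tumour size, recording tumour weight and days since implantation. Otherwise slower growth could pass for reduced spread.
2. Fix and cryosection each node at three or more separated levels, or throughout if small deposits matter.
3. Image native tdTomato with DAPI, CD21/35 for FDCs and IgD for follicles. Stain neighbouring sections for CD169 and LYVE-1 to show sinus macrophages and lymphatics.
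4. Exclude lacy signal following CD21/35-bright networks. This is the essential correction. Also exclude specks inside macrophages.
5. With the groups concealed, count intact, nucleated cells that have reporter-filled cytoplasm and lack those markers. Settle candidates near follicles with confocal z-stacks. Avoid excluding by podoplanin, which metastatic cells can express.
6. Call each mouse positive or negative against a cutoff chosen beforehand. Calculate percentage burden as 100 × summed confirmed tumour area / summed node area.

Measure the FDC-associated red area separately, and revisit any positive node with only follicular signal. Nodes draining a poorly metastatic labelled line will show you what transferred protein looks like. Swelling and germinal centres do not establish spread.

This advice rests on one mammary model, without measured false-positive rates or an established section spacing. Imaging your nodes whole before sectioning will let you see whether brightness tracks confirmed tumour at all.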